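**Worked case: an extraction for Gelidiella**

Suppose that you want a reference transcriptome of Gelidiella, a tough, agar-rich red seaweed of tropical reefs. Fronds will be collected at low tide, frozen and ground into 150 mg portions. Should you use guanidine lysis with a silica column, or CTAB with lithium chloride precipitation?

The choice trades speed against thoroughness while the target is decaying. Extra purification helps where it removes something obstructive, but otherwise mostly adds opportunities for loss.

Here the gel makes CTAB look prudent. Yet what defeats columns is probably the phenolics and viscous alginate of brown seaweeds, where CTAB does best. In Gelidiella, the slower route is likely to sacrifice RNA, and rare transcripts with it.

Start with the column. In agar-producing reds it gives roughly four times the yield or more, usually with better integrity, despite the polysaccharide. Vortex the frozen powder for one minute in a standard plant kit's guanidine buffer, clear it at 15,000 g for five minutes, and bind the supernatant as directed. Since the evidence covers few species, confirm in triplicate that Gelidiella gives enough RNA with a 28S/18S ratio of at least 1.0.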